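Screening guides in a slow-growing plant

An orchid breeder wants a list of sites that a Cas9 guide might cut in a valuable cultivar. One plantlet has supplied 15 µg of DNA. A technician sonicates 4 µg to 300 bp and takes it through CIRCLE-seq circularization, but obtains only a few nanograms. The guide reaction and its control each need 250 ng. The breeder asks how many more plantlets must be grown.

Try enzymatic fragmentation before growing any. Scaling up from the first attempt assumes that recovery is fixed, although it can depend heavily on how the DNA was broken. The standard sonication protocol implies about 1% recovery and can deliver far less, whereas enzymes may give several percent.

Transfer the DNA into EDTA-free buffer, since EDTA inhibits fragmentation enzymes. Run a brief time course on a spare portion to find the digestion that gives 300 bp. Digest 3.5–4 µg, then perform adapter ligation, circularization and removal of linear DNA as before.

Divide circle mass by input mass to obtain recovery. The total input required is 250 ng times the number of reactions, divided by recovery. If recovery were 6%, two reactions would take about 8.3 µg, which the remaining extract covers. Propagate more plants only if the requirement exceeds the supply.

Evidence for the improvement is thin, so let this pilot decide whether it holds for orchid DNA. Better yield also does not establish equal sensitivity to off-target sites.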